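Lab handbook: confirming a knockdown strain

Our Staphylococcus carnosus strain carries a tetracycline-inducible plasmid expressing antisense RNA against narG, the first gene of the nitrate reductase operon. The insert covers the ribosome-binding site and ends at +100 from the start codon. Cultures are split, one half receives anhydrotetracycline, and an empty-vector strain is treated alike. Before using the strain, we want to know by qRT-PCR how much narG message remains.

1. **Place the primary amplicon across the end of the targeted region.** Put the forward primer at +10 to +30 and the reverse at +160 to +200. This choice matters most. A pair wholly inside also detects the antisense and plasmid. A pair wholly downstream can miss strong silencing, because that RNA may survive cleavage at the paired site. The straddling pair requires continuous message across most of the site, and the antisense lacks its reverse primer site.

2. **Add amplicons at +250 to +370 and in each later operon gene.** These show how far the loss extends. Unchanged downstream signals cannot prove failure, even when they agree.

3. **Assay the antisense.** Use one primer in transcribed vector sequence and one in the insert to confirm induction.

4. **Harvest early and late.** Antisense levels can decline, weakening knockdown.

5. **Treat RNA with DNase and reverse-transcribe with random primers.** Primer placement supplies specificity, so one cDNA serves every assay.

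6. **Run controls.** The straddling pair should give no meaningful product from plasmid free of chromosomal DNA, and inducer should not shift its signal in empty-vector cells. Mix equal amounts of induced and uninduced RNA before reverse transcription. A signal below their linear average suggests that antisense interferes with the assay and exaggerates the drop.

7. **Calculate the fraction remaining as 2^(−ΔΔCt).** ΔΔCt is target-minus-reference Ct in induced cultures minus that in uninduced cultures. Keep amplicons separate, since averaging hides local loss.

8. **Read the pattern.** If only the straddling signal falls, the RNA effect is local. If later genes fall, they may contribute to the phenotype. If nothing falls despite induction, measure protein or activity, since translation may still be blocked.

Evidence for this positional effect is narrow, cleavage is inferred, and labs' results differ. Compare both positions in every new strain.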